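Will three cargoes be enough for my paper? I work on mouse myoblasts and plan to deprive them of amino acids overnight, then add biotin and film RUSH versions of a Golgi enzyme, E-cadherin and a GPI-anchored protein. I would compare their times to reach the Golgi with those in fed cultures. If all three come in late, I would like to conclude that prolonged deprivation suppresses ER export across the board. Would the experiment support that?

Not by itself. All three clocks include biotin uptake and release from the streptavidin hook, so one change in those steps could delay them all.

In human RPE1 cells kept in Earle's salts for 24 hours, the RUSH reporter ManII-SBP-GFP stays slow, although two other measures of export return to about fed rates. Slower release is one possible reason, and a real defect confined to that cargo is another. For myoblasts in your medium, treat such a mismatch as a risk to check.

Swap two of your RUSH cargoes for those other measures. Release FKBP-aggregated ss-DsRed with SLF, starting at 50 µM, and time its Golgi arrival. Also follow endogenous SNAP-tagged ERGIC-53 as it accumulates at new peripheral sites, which needs no trigger. Run everything in parallel in fed and deprived cultures.

If only RUSH lags, repeat it with much more biotin in both conditions, since a gap that closes shows that release was limiting. Write "across the board" only if both release systems and the endogenous cargo slow down.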